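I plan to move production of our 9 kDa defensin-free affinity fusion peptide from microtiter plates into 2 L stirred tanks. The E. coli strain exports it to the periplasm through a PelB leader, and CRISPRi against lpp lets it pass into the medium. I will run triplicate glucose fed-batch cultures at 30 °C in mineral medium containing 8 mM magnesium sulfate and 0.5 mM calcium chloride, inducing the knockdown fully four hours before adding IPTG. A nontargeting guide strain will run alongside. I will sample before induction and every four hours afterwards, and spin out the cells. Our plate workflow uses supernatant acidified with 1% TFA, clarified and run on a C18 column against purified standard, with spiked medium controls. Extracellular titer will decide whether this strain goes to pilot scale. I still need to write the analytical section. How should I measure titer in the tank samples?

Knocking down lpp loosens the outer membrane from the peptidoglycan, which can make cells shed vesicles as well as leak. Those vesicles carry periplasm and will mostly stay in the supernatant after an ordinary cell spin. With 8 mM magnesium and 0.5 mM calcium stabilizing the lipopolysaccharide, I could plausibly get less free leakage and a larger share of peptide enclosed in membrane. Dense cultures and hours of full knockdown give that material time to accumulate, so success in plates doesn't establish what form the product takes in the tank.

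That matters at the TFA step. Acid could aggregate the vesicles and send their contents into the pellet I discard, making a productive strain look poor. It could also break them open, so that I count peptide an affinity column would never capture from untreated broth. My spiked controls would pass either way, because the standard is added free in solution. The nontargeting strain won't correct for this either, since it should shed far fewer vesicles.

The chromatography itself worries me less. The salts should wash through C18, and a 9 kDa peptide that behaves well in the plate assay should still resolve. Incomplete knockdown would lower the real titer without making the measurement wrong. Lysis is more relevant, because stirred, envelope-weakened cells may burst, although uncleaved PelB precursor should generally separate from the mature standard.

Which measurement would count the released peptide whatever form it takes? The decision rests on extracellular titer, and if much of that is enclosed, any step that removes vesicles or fails to open them could make me reject a productive strain. I cannot assume that acid extracts them, whereas heating in SDS should dissolve them with nothing discarded.

My primary assay will therefore be a Tricine gel of whole supernatant, taken straight after the cell spin and heated in SDS sample buffer. I will load several dilutions beside a purified standard series and quantify the mature band within the linear range, using the preinduction sample to check for host bands at that position. This total includes any product freed by lysis, and it may exceed what an affinity column captures without a release step, so I will describe it as total extracellular titer. The TFA and C18 workflow will run alongside on early, middle and late tank samples, and it will replace the gel only if the two agree within replicate error throughout.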